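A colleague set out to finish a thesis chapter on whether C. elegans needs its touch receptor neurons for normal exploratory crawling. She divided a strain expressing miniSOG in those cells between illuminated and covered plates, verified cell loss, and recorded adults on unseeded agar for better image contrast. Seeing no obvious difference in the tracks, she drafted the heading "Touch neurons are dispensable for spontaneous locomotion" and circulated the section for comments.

The heading depends on the covered worms being normal, and that has not been tested. Touch-neuron miniSOG can cause a crawling defect without illumination, leaving little for ablation to remove. Verified cell loss does not address this. The defect is poorly characterized and other labs' experience is mixed, so she should look for it in her own strain.

1. Move the assay onto food. The lethargy of touch-insensitive worms is much weaker on bare agar. Use hermaphrodites, because mutant males remain active. Protect plates from vibration, stray light and temperature shifts, and start with 30 minutes of settling and 15 of recording.

2. Add transgene-free worms of the same background, both covered and illuminated. This is the essential repair. Run a mec-4 loss-of-function mutant alongside them to demonstrate that slowing is detectable.

3. Examine covered carriers minus covered noncarriers before anything else. Use crawling speed, because worms can move poorly and still respond to most touches.

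4. Estimate the effect of light as illuminated minus covered noncarriers. The added effect of ablation is illuminated minus covered carriers, less that light effect. Report each difference with a confidence interval that accounts for plate and day.

5. Let the baseline determine the claim. If both carrier groups match noncarriers while the mutant is slow, she has an informative null. If covered carriers are slow, a sibling match settles nothing. Their slowness could also come from the insertion or background, so she would need independent or lower-expression lines.

6. Cross-check with reversible silencing. Express ACR1 in the touch neurons, supply retinal, and compare green light near 520 nm with red at 630 nm. Include controls without retinal and without expression, and verify this strain's baseline as well.

The heading should wait, particularly since disrupting these neurons by mutation, synaptic blockade or acute silencing reduces crawling under suitable conditions.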